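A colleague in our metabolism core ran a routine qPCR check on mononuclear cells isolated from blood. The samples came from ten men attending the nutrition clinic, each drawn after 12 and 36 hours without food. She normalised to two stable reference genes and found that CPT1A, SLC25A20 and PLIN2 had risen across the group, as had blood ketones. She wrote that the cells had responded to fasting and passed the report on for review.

Her conclusion holds. This panel would have been a poor choice for mouse blood cells after a 24-hour fast, where Plin2 declines, the other two fail to rise clearly, and confirmation rests on lower Srebf1, Insig1 and Scd1. Her donors were human, so induction of PPARα targets is the appropriate readout. Because marker behaviour is not consistent across laboratories, anyone using the panel should check it against an independent sign of fasting, as her ketone measurements allow. The report can go out as written, with no additional genes.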